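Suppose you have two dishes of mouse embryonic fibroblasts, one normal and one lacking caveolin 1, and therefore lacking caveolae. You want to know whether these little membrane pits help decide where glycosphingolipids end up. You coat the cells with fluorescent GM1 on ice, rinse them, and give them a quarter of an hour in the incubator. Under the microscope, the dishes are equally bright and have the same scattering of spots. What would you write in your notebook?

Write that early uptake looks normal, and keep those dishes as your controls. You have barely tested sorting. Caveolae pinch off slowly, and other pathways probably do most of the work in those first minutes. To see what their absence costs, you must keep supplying lipid for hours. Simply waiting after the rinse supplies nothing.

So leave 5 µM BODIPY-GM1, complexed with albumin, on the cells for 3 hours at 37 °C. Rinse, and allow 1 more warm hour without it, adding 20 nM LysoTracker Deep Red shortly before live imaging. Now look for a Golgi-like patch beside the nucleus in normal cells, and bright lysosomal dots in knockouts. Subtract background and ask what fraction of each cell's BODIPY lies within the LysoTracker mask. Slide one channel more than a dot's width to see what chance gives you.

Not every laboratory gets the same answer, so test several clones and put caveolin 1 back. And remember that we have overloaded these cells. Whether this happens in a mouse remains open.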